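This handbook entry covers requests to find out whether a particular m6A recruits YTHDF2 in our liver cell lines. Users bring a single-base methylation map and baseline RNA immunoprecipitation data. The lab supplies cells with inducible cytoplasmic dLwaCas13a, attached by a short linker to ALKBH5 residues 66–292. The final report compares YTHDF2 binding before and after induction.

The short-linked, isolated catalytic domain has very little reach, so guide placement decides this experiment.

1. Make the spacer the reverse complement of a unique 28-nt window covering the m6A, by default −14 to +13. Although ALKBH5 prefers single strands, guides only 3 nt away can fail.
2. Ignore other editors' offsets, because reach depends on the construct.
3. Confirm demethylation by SELECT, because this placement rule rests on limited evidence.
4. Credit demethylation only with input-normalised binding loss beyond that of same-guide inactive H204A, because the guide itself can obstruct YTHDF2.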